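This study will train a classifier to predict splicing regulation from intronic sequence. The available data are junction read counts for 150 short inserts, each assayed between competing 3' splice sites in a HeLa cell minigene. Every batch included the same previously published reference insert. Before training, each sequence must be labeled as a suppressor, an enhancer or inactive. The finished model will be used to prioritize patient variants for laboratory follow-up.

The natural first choice is to label inserts by their difference from the reference. However, a reference free of exonic motifs can still harbor an intronic suppressor of the intron-proximal site. The model would then learn suppressors as inactive and inert sequences as enhancers.

We will instead assay nine unrelated, length-matched controls in triplicate, screening each against both exonic and conserved intronic motifs. Several are needed because some act without recognizable motifs. Controls showing a motif and its predicted effect will be reported and reclassified. Labels will use the remaining controls' mean and spread in distal / (distal + proximal).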